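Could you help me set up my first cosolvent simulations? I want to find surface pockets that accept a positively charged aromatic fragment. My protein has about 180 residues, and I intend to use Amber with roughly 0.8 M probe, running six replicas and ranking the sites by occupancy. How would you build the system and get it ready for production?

Most people would pack probes around the protein, add water and trust like charges to spread them out. That fails for protonated isoindoline near 1 M in GAFF2/TIP3P, which stays unevenly mixed, probably through π-stacking. Your fragment may behave differently, but your ranking assumes a uniform bulk concentration, so check it first.

Place the unmodified probe and its counterions randomly in a small water box at 0.8 M, without protein, and run about 20 ns. Calculate ring-centre radial distribution functions, cluster sizes and inter-ring angles. Long-lived parallel rings point to stacking, and jumbled clusters point to other contacts.

If the mixture stays even, keep your parameters. If clusters of either sort last, start by trying a repulsive Lennard-Jones dummy atom at the ring centre, with Rmin = 12 Å and ε = 0.0001 kcal/mol. Amber takes Rmin/2, so enter 6 Å. Leave it uncharged and zero its interactions with other atom types. Rerun with nothing else altered to see whether it clears the clusters.

Then build the protein system from dispersed probes, and launch your six replicas when its equilibrated bulk is even.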